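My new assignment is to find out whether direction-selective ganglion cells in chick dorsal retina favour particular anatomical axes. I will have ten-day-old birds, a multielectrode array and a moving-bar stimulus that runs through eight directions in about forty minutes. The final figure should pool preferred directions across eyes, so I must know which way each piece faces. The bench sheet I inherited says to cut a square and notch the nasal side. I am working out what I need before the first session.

The usual way to keep orientation is that notched square, but its corners tend to provoke spreading depression in chick retina, even with extra magnesium. If such a wave suppresses firing midway through my stimulus, directions shown afterwards will look weak, and I could mistake timing for tuning. My pooled figure therefore depends first on the cut.

I'll note where the slab creases as it flattens, then take 2–3 mm from a part that never creased. If only a smaller patch qualifies, I'll settle for fewer cells. Every corner gets rounded before transfer, with no notch or relief slit, and forceps damage gets trimmed off along a curve. For orientation, I'll sketch the piece relative to the eye and update the drawing whenever I turn or flip it.

Nobody has given me a figure for what rounding alone achieves, so I'll look for a moving milky front and insert identical flashes between shuffled bar sequences. Only stable recordings will contribute preferred directions, which I'll rotate into eye coordinates using the sketches.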